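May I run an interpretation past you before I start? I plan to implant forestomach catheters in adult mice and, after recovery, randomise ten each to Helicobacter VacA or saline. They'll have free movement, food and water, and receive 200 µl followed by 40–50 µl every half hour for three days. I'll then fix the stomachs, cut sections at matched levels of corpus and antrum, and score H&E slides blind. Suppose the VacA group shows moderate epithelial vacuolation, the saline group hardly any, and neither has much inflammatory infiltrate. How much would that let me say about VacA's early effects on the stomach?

You could say that three days of intragastric VacA causes gastric epithelial vacuolation in mice, with little accompanying inflammatory infiltrate, assuming the difference holds across animals.

My first thought is whether all that fluid might overfill the stomach and reflux into the oesophagus. But an adult mouse stomach comfortably holds roughly 400 µl, so the initial dose fills about half of it, and each top-up is around a tenth. Liquid empties over tens of minutes, so it shouldn't accumulate. The total is about 2 to 2.4 ml a day, less than a mouse normally drinks. Besides, the saline mice get the same volume, and you're scoring corpus and antrum, so that wouldn't explain your difference.

With randomisation, matched sections and blind scoring, the nearly clean controls also argue against the catheter or fixation producing the vacuoles. And vacuolation is what we'd expect from VacA acting on epithelial endosomes. I'd go ahead, compare scores with each mouse as one observation, and describe it as early epithelial injury without substantial infiltration at this dose and time.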